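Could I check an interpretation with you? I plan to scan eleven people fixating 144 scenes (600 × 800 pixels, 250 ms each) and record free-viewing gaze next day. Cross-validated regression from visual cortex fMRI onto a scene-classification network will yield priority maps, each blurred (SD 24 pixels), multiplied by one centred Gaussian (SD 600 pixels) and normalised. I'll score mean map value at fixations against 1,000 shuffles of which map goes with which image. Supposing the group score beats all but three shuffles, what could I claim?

I'll picture myself as one of your participants. I'm fixating in the scanner, and a scene appears for 250 ms. That is long enough for my visual cortex to register its layout and main objects, but barely long enough to launch a saccade. The slow BOLD response therefore mostly reflects that first glimpse, with little contribution from exploring the scene.

The next day I see it again and can look around. Has yesterday's exposure changed my behaviour? I may recognise a few scenes, but one would need strong memories of brief glimpses among 144 images to redirect my gaze substantially. Faces, objects and contrast will still draw my eyes, so I expect familiarity to matter little.

I will also tend to look near the centre, and your maps are centre-weighted. Could that produce the result? It could certainly raise the raw score. However, every shuffled map has the same blur, Gaussian and normalisation, and is scored against the same centrally biased fixations. That advantage is therefore already in the null distribution, as is any generic map that the regression produces for all scenes. The Gaussian is also broad, falling only to about 0.7 at the corners. For correct pairings to win, something must distinguish one scene's map from another's in a way that matches where I look.

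With only three of 1,000 shuffles matching or exceeding your score, the one-sided p is about 4/1,001, or 0.004. Provided each map comes from a scene held out of the regression, you can claim that visual cortex activity during brief fixation, read out through the network, predicts scene-specific gaze the next day beyond a shared centre bias. Report the margin over the shuffled mean as the effect size. This doesn't establish that the cortex itself computes these maps, that the activity causes the eye movements, or that it outperforms an image-only model.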